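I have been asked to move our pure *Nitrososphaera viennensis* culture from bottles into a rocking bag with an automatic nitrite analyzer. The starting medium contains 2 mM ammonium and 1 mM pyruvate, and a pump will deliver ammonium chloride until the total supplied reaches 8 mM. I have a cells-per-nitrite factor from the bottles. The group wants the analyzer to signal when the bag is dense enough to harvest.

That signal comes from ammonia oxidation, which can continue after division stops. Oxidizing cells also make peroxide, and scavenging it uses up pyruvate. If I pump only ammonium, the analyzer could announce cells that never grew.

I need at least 0.5 mol of pyruvate per mol of ammonium supplied, so 4 mM in total, even though the cells get their carbon from CO2. The true minimum is unknown, so I will also count late samples. If counts flatten while nitrite climbs, I will replenish pyruvate and recount before scheduling the harvest.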